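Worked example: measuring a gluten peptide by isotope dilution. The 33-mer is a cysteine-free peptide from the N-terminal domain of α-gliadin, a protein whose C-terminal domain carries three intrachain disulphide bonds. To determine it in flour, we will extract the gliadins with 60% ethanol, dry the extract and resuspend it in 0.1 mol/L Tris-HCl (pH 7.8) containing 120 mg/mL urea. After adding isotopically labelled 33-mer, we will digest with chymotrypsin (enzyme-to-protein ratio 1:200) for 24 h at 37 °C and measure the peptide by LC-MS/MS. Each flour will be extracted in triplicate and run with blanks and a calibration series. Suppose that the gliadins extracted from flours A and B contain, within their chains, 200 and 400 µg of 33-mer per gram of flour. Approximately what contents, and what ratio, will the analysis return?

There is no reduction or alkylation step, so the disulphide bonds remain intact during digestion. This deserves a moment's thought because the labelled standard is already a free peptide and cannot correct for incomplete release from the protein.

To lower the result, however, the disulphides would have to shield the cleavage sites on either side of the 33-mer. Those sites lie in the flexible, proline- and glutamine-rich N-terminal region, well away in sequence from the cross-linked domain. The peptide has no cysteine, so nothing tethers it once both cuts are made, even if the C-terminal domain remains partly undigested. Urea at about 2 mol/L helps keep the gliadins accessible while allowing chymotrypsin to work, and 24 hours gives ample time. Intact disulphides should therefore make little difference, and subsequent handling losses are corrected by the standard.

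The analysis should return approximately 200 µg/g for flour A and 400 µg/g for flour B, giving a B-to-A ratio of about 2.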